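When you rank variants of a stimulatory protein in a reconstituted reaction that also runs without it, partly active variants can look inactive. This happens with APC in the purified human β-catenin destruction complex. With fully active kinases, the AXIN1-kinase complex supports β-catenin poly-ubiquitylation without APC, and wild-type APC adds only a moderate gain at 15 to 60 minutes. Truncations fall slightly below wild type, but even partly active ones show no clear gain over no APC.

Partial GSK3 inhibition suppresses the reaction more without APC than with it, widening the comparison. APC accelerates β-catenin phosphorylation, and the uninhibited window is probably narrow because the kinases already modify so much substrate that little room remains for stimulation. The inhibitor might also make the reaction more dependent on APC, so the size of the widened effect could be specific to the drug.

Pilot wild-type APC and no APC across a CHIR-99021 titration, including vehicle, then put the best dose in every comparison tube. Use 5 µM and stop at 30 minutes for reactions containing 1 µM β-catenin, 150 nM AXIN1-CK1α-GSK3β, 200 nM APC, 100 nM neddylated SCF-βTrCP and 5 mM ATP at 25°C. Measure poly-ubiquitylated β-catenin as a fraction of total β-catenin in each lane. Expect about sixfold stimulation from wild type, about half that from the T1556* and Q1338* truncations, which still look alike, and none from S811*. This dose leaves the reaction running, so omit the AXIN1-kinase complex for a negative control. The inhibitor competes with ATP, so retitrate if ATP or kinase levels change.

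To check what limits your window, sample the pilot at about 2, 5, 15 and 30 minutes. If fold stimulation with vehicle starts large and shrinks as substrate runs out, a ceiling is likely and earlier sampling may suffice. If only inhibitor raises it at matched no-APC conversion, running out of substrate is not the whole explanation.

These settings apply to purified proteins above cellular concentrations. The CK1 inhibitor D4476 does not widen the window under these conditions. Check first before carrying the approach to other inhibitors, other complexes, extracts or cells.

Fully active kinases remain suitable for showing that wild-type APC stimulates ubiquitylation or that a truncation falls below it, and for initial-rate phosphorylation assays, where the wild-type APC effect is already large. If that answers your question, or your uninhibited window is wide, skip the inhibitor. If the window is narrow and you need to tell partial stimulation of ubiquitylation from none, partially inhibit GSK3 in every compared reaction.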